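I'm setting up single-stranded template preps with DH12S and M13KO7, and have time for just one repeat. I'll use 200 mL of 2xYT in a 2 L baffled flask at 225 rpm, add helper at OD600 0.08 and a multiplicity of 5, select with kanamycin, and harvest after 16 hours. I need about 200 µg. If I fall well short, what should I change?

Best answer: People will tell you to improve aeration, but a baffled flask filled to a tenth of its volume already takes care of that.

Look instead at how much of the growth happens after production is switched on. Starting early seems to buy more producers for free, but only if new cells work as hard as their parents. When they don't, output is limited by the head count at the start. Yours is about an eighth of what the same flask could offer later, so a poor prep might send you after more phage when you were short of cells.

With this pairing, yield can track the cells initially infected, and waiting until OD600 0.6 can raise it several-fold. A decline over successive divisions is suspected, but hasn't been shown. Additional helper achieves nothing once nearly every cell is infected.

For the repeat, grow to 0.6 and add 3–5 × 10¹¹ pfu. Give it 30 minutes standing and 90 shaking, then add kanamycin to 75 µg/mL and shake overnight. Don't top up with fresh medium, as diluting infected cells can abolish the yield. Others have had mixed outcomes, so save particles from 1 mL of each attempt, digest them with proteinase K and SDS, and compare their bands before committing a column.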